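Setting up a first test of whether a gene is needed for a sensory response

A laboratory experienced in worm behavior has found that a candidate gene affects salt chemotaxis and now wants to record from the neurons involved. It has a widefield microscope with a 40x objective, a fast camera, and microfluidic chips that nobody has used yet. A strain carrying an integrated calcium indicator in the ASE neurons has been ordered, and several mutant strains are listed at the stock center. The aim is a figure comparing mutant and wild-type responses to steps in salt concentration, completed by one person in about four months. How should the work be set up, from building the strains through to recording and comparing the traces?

Start the crosses and learn the chips in parallel, because reliable loading and flow are likely to be the slowest part.

In month one, cross the indicator into the allele with the chemotaxis defect and an independent, preferably null, allele. Check what each lesion is, since a promoter allele can disrupt behavior without removing all function from the neuron. Check that the integration is not closely linked to the gene, genotype the homozygotes, keep wild-type siblings as controls, and freeze everything. Keep dim animals during the crosses and compare baseline brightness, in case the mutation lowers indicator expression. Confirm that the indicator strain chemotaxes normally.

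Meanwhile, practice with filtered, degassed buffers, using fluorescein to time the switch. Grow day-one adults on standard plates, which contain about 50 mM NaCl. After five minutes of settling, record 30 seconds each at 50, 25 and 50 mM, matching osmolarity with glycerol. Use dim light at 5 to 10 frames per second, adding 1 mM levamisole if movement is troublesome. ASER responds to decreases and ASEL to increases, so analyze them separately. Include buffer-to-buffer switches to reveal flow artifacts.

Pilot in month two, then collect 15 to 20 animals per genotype and neuron in month three, blinded and interleaved over at least three days. Compare background-subtracted ΔF/F in a preset window for each step, with each animal as one replicate, and plot mean traces beside individual values.

Keep month four for repeats and an ASE-specific rescue, injected early. If responses look normal even in the null, try smaller steps before concluding that the defect lies downstream.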